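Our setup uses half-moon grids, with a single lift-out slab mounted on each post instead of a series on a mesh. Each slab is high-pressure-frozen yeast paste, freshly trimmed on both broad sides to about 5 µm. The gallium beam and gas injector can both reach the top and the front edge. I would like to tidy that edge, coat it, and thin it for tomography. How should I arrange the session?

Start by protecting the broad top of each slab, because trimming has left it as bare as a serial section. Polishing through that surface probably transfers its roughness into the front face, even at low current. The later coating then has gaps that seed curtains, or streaks of uneven thickness.

With the slab firmly attached, face its top toward the injector and deposit organometallic platinum for about 20 seconds. Next, face the top toward the ion beam and polish the front through this cap, using a cleaning cross-section at 30 kV, 1 nA and about 4 µm depth. Should grooves remain, examine the cap first.

Only then coat the front, for about 60 seconds at a milling angle near 10°. Thin with decreasing currents from 1 nA, ending at 50 pA and 150–200 nm.

Success has varied between laboratories, and the benefit has not been quantified. Verify it on one post by looking for uninterrupted platinum and minimal curtaining in the cryo-TEM, and adapt the times to your injector.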